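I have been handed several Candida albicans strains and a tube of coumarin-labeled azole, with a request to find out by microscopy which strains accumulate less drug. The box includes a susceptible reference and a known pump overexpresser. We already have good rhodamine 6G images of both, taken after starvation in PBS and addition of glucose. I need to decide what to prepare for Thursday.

My first thought is to swap dyes and keep the recipe. But this azole can leave susceptible cells dark in PBS, even with glucose, and I would be calling everything resistant. Visible uptake probably needs growing cells that are making ergosterol. That explanation is untested and the evidence is narrow, so I'll try both references in PBS, PBS with 2% glucose, and YPAD.

For the real comparison, I need rich medium. I'll dilute overnights 1:50 into YPAD, shake for two hours at 30 °C, and add 1 µM probe for another two. PBS comes in only for washing and mounting.

Could I leave faint samples longer? The probe is still an antifungal, and prolonged exposure can drive its own entry, probably through leaky membranes. I'll run a time course and stay ahead of any late surge.

I'll subtract background from mean cell intensity and average independent experiments. A dark strain counts only if that day's susceptible reference is labeled. Before saying "efflux" or "resistant," I'll need a separate rhodamine assay and MICs.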